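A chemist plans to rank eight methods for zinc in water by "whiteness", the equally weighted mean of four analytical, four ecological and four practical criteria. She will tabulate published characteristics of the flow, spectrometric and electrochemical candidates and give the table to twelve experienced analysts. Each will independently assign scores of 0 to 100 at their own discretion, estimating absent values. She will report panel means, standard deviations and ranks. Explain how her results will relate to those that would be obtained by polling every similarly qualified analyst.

I see this as a sampling question: twelve analysts stand in for all similarly qualified analysts reading the same table. If they are reasonably representative and work independently, their means estimate that population's means, with standard errors equal to the between-analyst standard deviation divided by about 3.5.

Could discretionary scoring make the ranking depend mainly on who was chosen? A generous or severe scorer shifts all eight methods together, leaving their order unchanged. Only disagreement about particular methods matters, and that is restrained by the common table, since everyone prefers lower detection limits, less waste and lower cost. It is also averaged over twelve criteria, although those are partly correlated. If method-specific disagreement in whiteness is roughly 5 to 10 points, a difference between two panel means has a standard error of about 2 to 4 points. That could swap close neighbours but would rarely reverse a ten-point gap.

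I also consider shared biases in estimating missing values, such as assuming that flow methods are always economical. These could misrepresent a method's true merit, but the wider population would share them, so they would not separate the panel from the full poll.

I expect her results to approximate the full poll, with means within several points and much the same broad ranking, especially for clearly strong or weak methods. Each 95% interval will be about the mean plus or minus 0.64 standard deviations. Her standard deviations will estimate the population's spread with roughly 20% relative uncertainty, and nearly tied methods should be reported as unresolved.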